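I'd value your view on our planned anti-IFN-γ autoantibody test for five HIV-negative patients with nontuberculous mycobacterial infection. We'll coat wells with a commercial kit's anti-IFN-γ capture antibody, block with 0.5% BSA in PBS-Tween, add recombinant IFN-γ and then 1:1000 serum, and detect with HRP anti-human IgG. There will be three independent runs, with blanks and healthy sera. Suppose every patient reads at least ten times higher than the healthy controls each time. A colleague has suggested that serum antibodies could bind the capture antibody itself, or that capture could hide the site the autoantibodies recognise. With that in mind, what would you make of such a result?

The comparison assumes that patient and healthy sera give similar background. That cancellation may be imperfect, because chronic infection can raise total IgG and rheumatoid factor, and some people have antibodies to animal immunoglobulin or BSA. Blanks cannot reveal these serum-specific signals, and repeat runs would reproduce them.

The size of the effect matters, however. A roughly twofold rise in total IgG would not explain a tenfold signal. Antibodies to the capture reagent or blocker might explain an occasional serum, but they would have to be strong at 1:1000 in all five patients and in none of the controls. That is much less likely than anti-IFN-γ autoantibodies, which are a recognised cause of this infection in HIV-negative adults, particularly when it is disseminated, and typically reach high titres.

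Masking by the capture antibody works in the opposite direction. It could weaken a signal or produce a false negative, but it cannot create these positives.

The result should therefore be read as good evidence of IFN-γ-binding IgG in all five patients. Running each serum in coated wells without IFN-γ would cheaply answer the colleague's first point, and the signal should fall to near background. The fold difference is not a titre, and showing that the antibodies neutralise would require a functional test, such as inhibition of IFN-γ-induced STAT1 phosphorylation.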